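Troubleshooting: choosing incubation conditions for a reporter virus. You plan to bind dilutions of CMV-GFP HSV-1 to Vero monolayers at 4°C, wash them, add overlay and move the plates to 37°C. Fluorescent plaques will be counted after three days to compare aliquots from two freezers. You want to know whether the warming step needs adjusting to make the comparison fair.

No adjustment is needed. Cells that take up HSV-1 together still begin fluorescing over a period of three hours or more, which matters when early samples are taken minutes apart. Your count comes after three days and several rounds of infection. A founding cell that lit up late yields one plaque, just as an early one does, so shifting to 39°C to sharpen onset would serve no purpose. Treat both aliquots alike, incubate at 37°C, and calculate titers from wells with clearly separated plaques.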